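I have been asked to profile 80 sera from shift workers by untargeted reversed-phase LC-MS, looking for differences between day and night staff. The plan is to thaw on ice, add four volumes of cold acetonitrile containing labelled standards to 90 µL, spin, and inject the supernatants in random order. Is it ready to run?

I keep returning to the solid that nobody will measure. When an extraction leaves material behind, whatever grips that material goes uncounted, and the grip needn't be equal across samples. Microbiologists meet this when ethanol releases only part of the stain from a bacterial film, and treated films hold back more, hiding a real increase.

My leftover is precipitated protein, which probably retains hydrophobic metabolites. Weak, scattered peaks could bury a shift effect. The standards might look fine throughout, having had no time to bind.

So I'll amend the plan. Serum brought to 1% (v/v) formic acid before acetonitrile gives stronger signals in both polarities and better reproducibility, chiefly in positive mode. Each 90 µL gets 10 µL of 10% acid, a 30-second vortex, then 400 µL of solvent. Less acid falls short, and acidifying the extract afterwards won't help. First I'll extract five pool replicates each way, and switch if intensity rises, more features vary by under 30%, and our priority analytes survive.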